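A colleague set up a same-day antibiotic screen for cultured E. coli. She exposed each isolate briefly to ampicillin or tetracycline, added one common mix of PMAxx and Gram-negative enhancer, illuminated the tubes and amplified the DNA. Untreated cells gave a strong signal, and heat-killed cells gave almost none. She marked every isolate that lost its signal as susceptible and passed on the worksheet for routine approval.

The ampicillin calls should be changed to indeterminate. In cells exposed to that drug, enhancer can let dye suppress amplification even when the strain is resistant. Her controls cannot reveal this, since drug-free cells tolerate enhancer and heated cells lose their signal regardless.

What she lacks is a known resistant strain that has been through the antibiotic, alongside a known susceptible one. She should test both, with and without each drug, under three conditions: no dye, dye alone, and dye with enhancer. Heat-killed and no-template controls belong in the same run. For each drug, she should adopt whichever condition leaves the exposed resistant strain near the live signal while turning the susceptible strain negative.

Ampicillin will probably need dye alone. Tetracycline will probably need 1× enhancer, without which susceptible cells can exclude dye and appear resistant. Support for this pattern is narrow, so her own controls must decide.

She can then repeat the screen, carrying both exposed strains in every run, withholding calls if either fails, and confirming by broth microdilution.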